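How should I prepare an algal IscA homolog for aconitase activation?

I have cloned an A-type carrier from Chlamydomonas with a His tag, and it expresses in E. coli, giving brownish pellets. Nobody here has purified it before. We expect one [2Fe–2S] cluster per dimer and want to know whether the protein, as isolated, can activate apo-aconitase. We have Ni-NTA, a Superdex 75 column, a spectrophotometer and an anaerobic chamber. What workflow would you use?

Find out which atmosphere suits this protein before committing a batch. The chamber is not automatically safer. His-tagged mouse ISCA1 can precipitate there yet remain soluble and almost fully loaded in air, while its paralog ISCA2 purifies well anaerobically. The cause is unknown and labs report mixed outcomes, so test your own construct.

1. Divide one pellet in two. Take one half through lysis and Ni-NTA in air and the other anaerobically, keeping both cold and the buffers identical.

2. Compare UV-visible spectra, using a sealed cuvette for the anaerobic sample. This is the most important step. Oxygen can convert [4Fe–4S] to [2Fe–2S] or move a cluster to other cysteines, so a loaded protein may still be altered. Resolve doubtful cases with Mössbauer or resonance Raman spectroscopy.

3. If the spectra differ, suspect oxygen and default to the chamber.

4. If they match, measure soluble protein, iron and sulfide. For one [2Fe–2S] per dimer, occupancy is the smaller of iron and sulfide per monomer. Cluster yield is moles of soluble monomer × occupancy / 2. Take the route with the higher yield.

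5. If only air gives usable protein, establish the cluster type independently. For example, compare whole-cell Mössbauer spectra of induced and uninduced cultures labeled with ⁵⁷Fe. This reveals the form in E. coli, which need not be the form in the alga.

6. Gel-filter a portion, and freeze and thaw an aliquot. Confirm that the cluster survives both before processing the rest.

7. Assay transfer anaerobically, whichever route you chose. Supply at least four irons per apo-aconitase and include a reductant such as DTT, since joining two [2Fe–2S] clusters into [4Fe–4S] takes electrons. Use chemically reconstituted aconitase as your activity reference.

This trial is meant for untested proteins like yours. A cluster already known to be oxygen-sensitive should stay out of air.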